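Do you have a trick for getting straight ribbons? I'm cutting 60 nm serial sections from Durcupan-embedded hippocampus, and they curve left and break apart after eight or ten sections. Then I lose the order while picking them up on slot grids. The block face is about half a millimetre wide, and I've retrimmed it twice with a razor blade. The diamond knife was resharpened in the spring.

Curving ribbons usually mean that the top and bottom edges of the block face aren't parallel. The ribbon bends towards the side where they are closer together, opening the joints. Ragged razor cuts weaken those joints further.

Retrim on the microtome with a diamond trimming tool or fresh glass knife. Keep your width, but reduce the height to 100 to 200 µm if your target allows. Then dab contact cement, thinned with xylene, onto the leading side of the block, keeping the face clean, and let it dry. Align the bottom edge with the knife and cut at about 0.8 mm/s, with the water slightly concave.

Cut twenty test sections. If they still curve, look for greater compression on one side, then move to another stretch of knife and trim away any empty resin. If they are straight but separate, reapply the glue and shield the boat from draughts.

For pickup, use two eyelashes to divide the ribbon into lengths of about 1.5 mm for a 2 mm slot. Collect each onto a Formvar-coated grid and put it straight into a numbered box. Making the face an asymmetric trapezoid lets you tell which end came first. If pieces still wander, cut only one grid's worth at a time.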